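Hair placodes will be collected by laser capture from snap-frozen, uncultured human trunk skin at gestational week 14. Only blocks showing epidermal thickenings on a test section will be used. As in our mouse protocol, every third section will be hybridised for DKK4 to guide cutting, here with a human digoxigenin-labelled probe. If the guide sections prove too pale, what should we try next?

**Comments:** The tissue might ordinarily be suspected of being too young, but your test section guards against that. What remains unverified is a landmark adopted from another animal. Organs that look alike across species can differ in individual transcripts, and longer colour development cannot recover a pattern that isn't there. Here, pale guides could lead you to discard good blocks.

Native human fetal placodes, unlike those of mice, have essentially no DKK4 detectable by RNAscope. The cause is unknown, and your probe will probably fare no better. Proceed as follows.

1. Hybridise the guides for EDAR or SHH, and cut by that signal.
2. Culture spare fresh human skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle, and stain for DKK4.
3. If stimulated skin is blank, investigate the probe and stimulation.
4. If it stains while native placodes stay blank, record DKK4 as below detection and stop optimising.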